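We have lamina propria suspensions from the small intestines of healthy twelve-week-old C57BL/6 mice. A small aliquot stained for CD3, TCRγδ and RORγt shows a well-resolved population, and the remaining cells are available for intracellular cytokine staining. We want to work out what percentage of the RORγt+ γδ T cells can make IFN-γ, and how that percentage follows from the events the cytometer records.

Prime with mouse IL-23 at 40 ng/mL for 3 hours, in complete medium at 37°C without a transport inhibitor. The reason follows from how a positive event arises.

A cell stains only if it is capable and the stimulus elicits that capacity. Thus, observed fraction ≈ background + capable fraction × probability of responding.

With PMA/ionomycin alone, that probability is near zero. IL-12 raises it but misses many cells that would make both IL-17A and IFN-γ. IL-23 reveals more of these, plausibly because they retain its receptor after acquiring Tbet.

The primed cells must then make and retain cytokine. Add PMA to 50 ng/mL, ionomycin to 750 ng/mL and monensin (GolgiStop) to 1 µL/mL for 3.5 hours. Wash in cold PBS and stain for viability, surface markers, RORγt and both cytokines.

Rearranging gives inducible percentage = 100 × (double producers + IFN-γ single producers) / live RORγt+ γδ T cells, minus the monensin-only percentage. Because the response probability remains inside this estimate, report the stimulus with both subsets. Evidence for the margin over IL-12 is limited, so check a paired well primed with 20 ng/mL IL-12.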